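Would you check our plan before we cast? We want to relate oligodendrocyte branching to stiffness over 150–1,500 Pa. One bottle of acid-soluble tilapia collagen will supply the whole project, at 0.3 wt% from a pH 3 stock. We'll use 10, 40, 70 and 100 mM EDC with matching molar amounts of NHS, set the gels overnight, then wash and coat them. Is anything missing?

Variation between collagen lots is what reviewers usually ask about, and your single bottle takes care of it.

My concern is that a tidy ladder of inputs is standing in for a ladder of outcomes. That works only within the range, and at the reagent balance, where a material responds predictably, and neither can be learned from a generic coupling recipe.

For this collagen, one-to-one NHS lies outside the linear regime, though we don't know why. Your bottom rung is doubtful too, as 10 mM EDC fails to give a stable gel even at the preferred ratio. You could lose the soft condition altogether and read uneven spacing among the rest as biology.

Reduce NHS to a tenth of EDC throughout, and raise the lowest EDC dose to 22 mM. Your series becomes 22, 40, 70 and 100 mM, with 2.2, 4, 7 and 10 mM NHS, which should rise steadily across the range you want. Don't drop NHS entirely, or the top gel will reach only about 500 Pa. Keep salt equal and add no neutralizing buffer. Calibrate first at 22, 50 and 100 mM, looking for clear gels whose storage modulus stays above the loss modulus throughout a frequency sweep.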